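Phosphate-specific antibodies are used to find out which proteins a kinase modifies. But test proteins produced in E. coli sometimes arrive modified already, probably by the bacterium, and the added kinase gets the credit.

A yeast heme sensor can mislead too. Its accepted baseline reflects a regulatory defect that elevates free heme in a standard strain, so normal strains appear deficient. Each time, part of the reading belongs to the laboratory organism.

**Exercise**

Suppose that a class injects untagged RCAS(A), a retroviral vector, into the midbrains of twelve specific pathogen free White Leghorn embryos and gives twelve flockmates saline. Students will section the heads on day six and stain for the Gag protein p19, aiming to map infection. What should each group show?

**Solution**

Predicting blank controls assumes that a standard animal adds nothing to the readout. Yet the embryo, like the bacterium, can make what the antibody detects, and like the yeast it raises the baseline. Its inherited proviruses commonly produce Gag despite certification.

Some saline embryos will therefore probably stain, in anything from broad domains to tiny clone-like columns. The proportion depends on the flock. Injected embryos will have the same background on top of real infection, exaggerating their maps.

Because flockmates differ, even several blank controls cannot validate another embryo's patch. Map the envelope instead, which is subgroup A in the vector and E in the inherited loci. Use locally validated anti-A serum, starting at 1:5000, or a subgroup-specific gp85 probe. Only injected embryos should then label.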